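You might read closely agreeing replicates as proof that an egg allergen assay is accurate. Yet in baked food it can detect a much smaller share of trace egg than of abundant egg, for unknown reasons. A correction taken from a concentrated reference then understates the contamination.

Or you might avoid copper for removing sulfur from sediment extracts, since the fine powder destroys some pesticides. Coarse, acid-activated, well-rinsed granules largely spare them in solvent, probably because they expose less surface. These two errors have a common shape: the unfamiliar case is expected to repeat the familiar one.

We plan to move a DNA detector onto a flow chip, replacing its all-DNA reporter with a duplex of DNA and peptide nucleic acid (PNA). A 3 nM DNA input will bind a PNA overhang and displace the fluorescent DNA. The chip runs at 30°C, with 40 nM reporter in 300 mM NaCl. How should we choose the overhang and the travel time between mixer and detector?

Our experience belongs to one material, and our design uses another. Whatever we fill in from habit will give the new material the old one's speed. The DNA reporter is our concentrated reference, or our copper powder, and it suggests six bases and about a minute. Unlike the copper warning, this expectation is probably too hopeful. Liquid would pass the detector with the reaction barely begun, and we would call the chip insensitive.

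The size of the gap has to be known from PNA itself. At 37°C in this salt, displacement keeps accelerating up to a ten-base overhang, with no plateau at six, and still only nears 10⁵ M⁻¹s⁻¹, a tenth of the DNA figure. Choose ten bases. At 40 nM, provisionally allow 10 to 32 minutes for 90% signal. Our cooler chip may differ, so before fixing the channel length, follow pure input in a cuvette at 30°C for at least an hour and set the travel time from that curve.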